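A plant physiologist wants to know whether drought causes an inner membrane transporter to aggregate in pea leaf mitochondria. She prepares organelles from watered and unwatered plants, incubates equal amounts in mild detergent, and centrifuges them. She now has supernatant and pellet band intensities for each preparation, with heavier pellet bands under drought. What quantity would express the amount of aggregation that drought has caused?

Begin with what a centrifuge collects. The transporter is distributed among dissolved molecules, resistant aggregates and fragile particles, such as partly extracted membranes or loose clusters. Call their shares s, r and f, which sum to one.

Both kinds of particle sediment, so her measured share, pellet/(pellet + supernatant), is U = r + f. The drought effect is then ΔU = Δr + Δf. For a membrane protein, this can be large even when Δr is zero.

Two unknowns require a second measurement. She should divide fresh detergent lysates, sonicate one portion on ice before any spin, and centrifuge both alike. Breaking up the fragile particles gives a sonicated share V ≈ r. Thus V(drought) − V(watered) estimates the added resistant aggregate, and U − V estimates the sonication-sensitive share, whose folding remains unknown.

The approximation has little direct evidence behind it, so she must check it in pea. She should add pulses until V levels off, while confirming that a known matrix aggregate still sediments and that unaffected matrix and membrane proteins are extracted.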